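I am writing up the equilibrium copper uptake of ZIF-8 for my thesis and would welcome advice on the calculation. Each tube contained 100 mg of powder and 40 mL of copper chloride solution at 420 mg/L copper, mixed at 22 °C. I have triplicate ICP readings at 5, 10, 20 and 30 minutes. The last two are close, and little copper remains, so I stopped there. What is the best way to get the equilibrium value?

The usual first move is to fit the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ, with rate constant k, and read equilibrium uptake qₑ from the reciprocal of the slope. Your points might fit beautifully, but that equation assumes uptake never decreases.

With ZIF-8, your two similar readings could be the top of a peak. The solid can collect copper within minutes and then return part of it, most likely through weak binding and structural collapse. In conditions like yours, equilibrium can end up some 20–25% under the 30-minute figure. Neither precise triplicates nor surplus powder excludes this. The behaviour has not appeared consistently across laboratories, so find out whether your material shows it instead of applying a correction.

1. Repeat your four times with fresh triplicate tubes, and add 45, 60, 75, 90 and 120 minutes, 6 hours and 24 hours. These later times are the essential change. Separate liquid from powder without delay.
2. For each concentration Cₜ, compute q = (420 − Cₜ) × 0.040/0.100 in mg/g. The copper supplied caps this at 168 mg/g, but there is no reason to assume that it will get there.
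3. Draw the concentration curve first. If copper bottoms out and then increases by more than the spread among tubes, the solid is releasing it.
4. Use the final level stretch, where several consecutive points are indistinguishable within error, as your equilibrium result. Present any maximum separately as transient uptake.
5. Leave out the fitted kinetic parameters if uptake declines. Bending in t/q against t is another sign that the model is unsuitable.
6. Run diffraction on the starting and recovered solids. Weigh and digest what you recover, and balance both zinc and copper against the solution. If a different phase has formed, say that the plateau describes that product.

In your discussion, compare only with capacities measured at similar contact times and copper-to-sorbent ratios.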